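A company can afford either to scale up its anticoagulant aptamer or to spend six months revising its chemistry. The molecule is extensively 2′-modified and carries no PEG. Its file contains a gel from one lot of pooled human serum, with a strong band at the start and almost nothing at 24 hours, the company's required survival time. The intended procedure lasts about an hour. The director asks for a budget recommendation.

Hold the budget decision until the candidate has been measured beside a clinically validated aptamer in at least three separate human sera.

**1. Why does the existing gel not justify a redesign?**

Changing the serum can shift a half-life by over tenfold, and a reactive serum can destroy even an approved drug's oligonucleotide within hours. An empty lane at 24 hours also cannot distinguish five minutes of survival from five hours.

**2. What measurement should replace it?**

Run the candidate and unPEGylated pegaptanib oligonucleotide under identical conditions at 37 °C, in sera that have not been heat-inactivated. Collect points at zero and from five minutes to 24 hours. Fit the intact fraction to exp(−kt) and compare half-lives, 0.693/k, within each serum.

**3. How should the answer direct the money?**

Favor scale-up if the candidate equals or outlasts the reference in the most reactive serum and covers the procedure in ordinary ones. Fund new chemistry if it repeatedly does worse. This rule is not formally validated, so repeat close calls. Dosing still requires in vivo measurements, because the kidneys also clear aptamers.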